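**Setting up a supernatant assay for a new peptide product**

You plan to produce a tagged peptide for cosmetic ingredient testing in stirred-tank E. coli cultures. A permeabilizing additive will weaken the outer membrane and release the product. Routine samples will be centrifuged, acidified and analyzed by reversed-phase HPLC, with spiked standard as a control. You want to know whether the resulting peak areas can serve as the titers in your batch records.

**Risk.** Acid treatment with HPLC often misses nearly all extracellular CASPON-SST in reactor cultures with strong Lpp knockdown. Your peptide and permeabilization method are untested, so compare against a gel first. Spike recovery cannot establish recovery of cell-made product.

**Check.**

1. Remove cells from early, middle and late reactor samples by centrifugation. Keep part of each supernatant unacidified and unfiltered.
2. Heat it in SDS sample buffer and run dilutions on a 10–20% Tricine gel with a purified peptide series.
3. Include same-age, additive-treated, uninduced supernatant. If it has a strong comigrating band, confirm your product band's identity.
4. Quantify the intact Coomassie band within the standards' linear range. Divide micrograms by microliters of original supernatant loaded to obtain g/L.
5. Measure the same samples by HPLC.

**Action.** If the values match, record HPLC titers until medium, scale or membrane treatment changes, then recheck. If HPLC is low, run equivalent loads of prepared and untreated supernatant on a gel. Revise the preparation if the band disappears, or confirm its identity before adjusting the chromatography if it stays. Meanwhile, enter gel estimates in the batch records.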